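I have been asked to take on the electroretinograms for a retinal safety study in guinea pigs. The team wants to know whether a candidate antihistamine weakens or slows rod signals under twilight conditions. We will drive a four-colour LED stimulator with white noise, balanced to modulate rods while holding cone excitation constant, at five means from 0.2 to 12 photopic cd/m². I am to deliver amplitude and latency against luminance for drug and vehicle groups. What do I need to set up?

I should check the sign of the bright-light responses before letting a script measure them. In mice expressing human L-opsin, this kind of stimulus gives a normal rod waveform in dim light but an upside-down, cone-like one at roughly 2.5 to 10 cd/m². That finding varies from lab to lab, and guinea pigs need not follow it. If ours do, though, the script will still find a trough and a peak, and I could end up calling their timing rod latency.

So I need a few untreated animals first. At 0.2 and 12 cd/m², I'll record two rod-isolating and two cone-isolating runs, holding mean luminance and chromaticity the same for both stimuli. I'll cross-correlate each recording with the excitation of its target pigment, preserving the sign. A recording on a steady background, put through the same code, will give me noise to plot underneath.

The dim rod trace should show a trough and a peak, both lagging the cone's, and then another trough. A bright trace that leads with a peak would be my warning. In that event I'll work through the middle levels to find where the reversal begins, and try sorting traces by polarity ahead of any measurement. Each gets compared with the dimmest rod trace and with the cone trace from its own level multiplied by −1. I must use signed r here, since r² scores a waveform and its mirror image alike.

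I also need to compare duplicates at every level. The raw signal can sink into noise as the light rises while cross-correlation still recovers something, so my test is whether the impulse response repeats and clears the noise.

Giving inversions their own figure seems sensible, even if another presentation could serve equally well. I'll book the pilot now, and build the drug comparison from reproducible, normally shaped traces, listing those at noise as undetectable and showing any reproducible inversions separately, described only by their shape.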